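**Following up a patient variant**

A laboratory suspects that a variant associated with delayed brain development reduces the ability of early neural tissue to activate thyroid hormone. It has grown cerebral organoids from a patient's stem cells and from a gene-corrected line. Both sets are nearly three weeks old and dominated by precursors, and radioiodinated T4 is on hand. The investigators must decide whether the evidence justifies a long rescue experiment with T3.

The decision requires a measurement of deiodinase-2 that does not depend on T3 leaving the cells. At this stage, even organoids with active enzyme may yield no detectable T3 in their medium, so unequal lines can look identical. Whether the hormone is retained or degraded remains unsettled.

Break the tissue open instead. Sonicate exactly age-matched pools in ice-cold 0.1 M phosphate containing 1 mM EDTA and 0.25 M sucrose. Sample for protein, then add 20 mM dithiothreitol. As a starting recipe, mix 75 µg protein, 100,000 cpm freshly purified outer-ring-labeled T4, and 1 nM T4 in 200 µL. Include 10 nM unlabeled T3, which competes for the product-destroying enzyme deiodinase-3.

Incubate beside tissue-free blanks for two hours at 37°C, confirming that conversion is linear and below 20%. Extract everything with 400 µL cold methanol, centrifuge, and chromatograph. Double the blank-corrected T3 fraction, multiply by pmol T4, and divide by mg protein and hours.

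A deficit across independent batches supports attempting the rescue, although it demonstrates only reduced enzyme capacity.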